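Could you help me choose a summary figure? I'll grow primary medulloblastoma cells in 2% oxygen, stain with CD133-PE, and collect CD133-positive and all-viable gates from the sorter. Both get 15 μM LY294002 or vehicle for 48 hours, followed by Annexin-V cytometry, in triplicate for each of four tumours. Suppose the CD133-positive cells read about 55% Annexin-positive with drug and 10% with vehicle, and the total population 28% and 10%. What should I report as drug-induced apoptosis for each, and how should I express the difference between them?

Sorting can stress primary cells, but both populations pass through the sorter and both read 10% with vehicle, so it is an unlikely explanation for a gap this large.

Report vehicle-subtracted apoptosis of 45 percentage points for CD133-positive cells and 18 for the total population. The difference is 27 points, or a 2.5-fold greater response. Expressed relative to the 90% otherwise surviving, the values are 50% and 20%, giving the same ratio.

Average the triplicates within each tumour, plot the four pairs joined by lines, and headline the 27-point mean paired difference with its 95% confidence interval, using n = 4.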